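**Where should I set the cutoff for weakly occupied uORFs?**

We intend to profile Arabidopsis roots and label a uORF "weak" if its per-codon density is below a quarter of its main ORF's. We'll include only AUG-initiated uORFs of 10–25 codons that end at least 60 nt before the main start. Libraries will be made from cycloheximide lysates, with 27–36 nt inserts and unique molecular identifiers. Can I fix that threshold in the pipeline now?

**Accepted answer**

The usual concern is main-ORF reads spilling into the uORF count, but your 60 nt gap takes care of that.

I would look at the fact that an absolute threshold is being applied to a preselected subset of molecules. Such a threshold assumes equal recovery from both regions. If one is richer in a form that the preparation rejects, cases cross the line for purely technical reasons.

The rejected form here is the 21–25 nt footprint, which is assigned to ribosomes with a vacant A-site and occurs even in cycloheximide. It can be overrepresented near start codons, while enrichment at stops and in leaders has only one lab's support. Short uORFs would probably lose proportionally more than main ORFs, making your "weak" list too long. Purely as an illustration, if long footprints were half of the main ORF's total and a quarter of the uORF's, a true ratio of 0.4 would read as 0.2.

The real shift could be far smaller, and labs don't agree, so you need your own measurement. Change the insert range to about 20–38 nt, because no software can restore fragments left in the gel. Have the pipeline separate the length classes using read ends around stop codons, verify that short reads are periodic, and output short, long and combined densities for each region. Count how many uORFs change label when short reads are included, and apply your threshold to the combined ratio.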